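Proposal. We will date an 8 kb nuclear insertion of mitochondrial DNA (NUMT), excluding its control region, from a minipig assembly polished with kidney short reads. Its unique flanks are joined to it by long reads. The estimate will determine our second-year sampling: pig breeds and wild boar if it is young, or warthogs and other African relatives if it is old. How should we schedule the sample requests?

Review. Misplacement is the obvious fear with a NUMT, but the long-read joins answer it.

The schedule, though, hangs on one reconstruction of a sequence that is vastly outnumbered by a close match in the same sample. Base calls in that position can follow read abundance instead of the locus itself. Kidney mtDNA could thus erase the insertion's accumulated differences, and you would spend a year searching pig breeds for an origin that lies much deeper.

An old pig NUMT can indeed appear 98% identical to the mitogenome when it is really about 90%, and so seem around five times too young. Assembly or polishing probably substitutes mitochondrial bases, though at only a minority of loci.

Put a checkpoint ahead of any requests. Retrieve the locus by its flanks from independent assemblies, including closely related breeds, and compare the identity of every copy against one mitogenome. Presence alone won't do. If the minipig value is several points higher, rebuild it from the raw flank-anchored reads before dating it. Commit to the breed panel only if independent sequences agree on high identity and close relatives show the empty site.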